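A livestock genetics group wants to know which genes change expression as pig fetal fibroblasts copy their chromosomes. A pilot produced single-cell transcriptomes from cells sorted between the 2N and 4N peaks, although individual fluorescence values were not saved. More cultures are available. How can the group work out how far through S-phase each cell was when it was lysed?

Measure replication and expression together in fresh cells, and use that pairing to learn markers for the pilot. The procedure follows from how the reads arise.

RNA counts reflect both replication progress and the cell type's own regulation, so markers from another system may mislead. Seurat subtracts roughly matched control genes from human tumor markers and assigns G1 if both resulting scores are negative. Two independent scores centered on zero would give ½ × ½ = ¼ G1, even in pure S-phase. Nothing forces that centering, and in mouse embryonic stem cells false G1 calls can be the majority. The proportion in pig cells is uncertain, but paired data will reveal it.

DNA is simpler, because a locus doubles when copied in any cell type.

1. Both molecules must come from one cell. Lyse single S-phase cells and G1 controls with carboxylic acid magnetic beads, which hold the chromatin, and take the supernatant for full-length RNA-seq.
2. Read depth reflects copy number. Amplify the DNA, obtain about four million reads per cell and count them in 40–80 kb bins, or wider ones if coverage is thin.
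3. Depth also reflects technical bias, so correct against the unreplicated G1 controls.
4. Neighboring bins tend to replicate together, so classify them with a two-state hidden Markov model.
5. Progress is then 100 × replicated bins / analyzed bins. Leave out X, abnormal chromosomes and blacklisted regions. Retain scores of 10–90%, since both extremes give nearly flat profiles.
6. A marker must vary with progress. Fit each gene's log expression to the score with a generalized additive model, requiring a false discovery rate of 0.01–0.05 and at least 1 TPM in a fifth or more of cells.
7. Together, the markers should recover the order. Check their diffusion map against the score, then confirm that Plk1 rises along the trajectory in the independent pilot cells.

This yields an ordering within S-phase, without validating a classifier for other phases.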